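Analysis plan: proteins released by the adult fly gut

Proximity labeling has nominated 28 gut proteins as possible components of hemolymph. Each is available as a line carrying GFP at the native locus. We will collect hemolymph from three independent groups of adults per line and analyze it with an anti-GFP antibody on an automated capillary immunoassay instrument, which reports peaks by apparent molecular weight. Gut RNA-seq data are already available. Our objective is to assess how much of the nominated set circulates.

The customary analysis reports the percentage confirmed beside one abundant positive control, which leaves the miss rate unknown. Tags can impair secretion or be cleaved off, and background can hide weak signals. Blots may miss half or more of circulating proteins, and capillary separation leaves these causes in place.

We will therefore process at least five independently established hemolymph proteins alongside the candidates, choosing comparable endogenous tags and a similar range of abundance, size and processing. Detection will require a reproducible peak at the fusion size, absent from untagged flies and exceeding leakage from an intracellular GFP line.

Sensitivity will be s = k/n, where k of n panel proteins are detected, with a 95% Wilson interval. Undetected controls will remain in n. If none appears, we will troubleshoot first.

We will compare confirmations with 28 × s. A similar count is compatible with a sound list, while a much lower count suggests false candidates or easier controls. Candidates without peaks will be reported as inconclusive regardless of transcript level, which need not predict detection.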